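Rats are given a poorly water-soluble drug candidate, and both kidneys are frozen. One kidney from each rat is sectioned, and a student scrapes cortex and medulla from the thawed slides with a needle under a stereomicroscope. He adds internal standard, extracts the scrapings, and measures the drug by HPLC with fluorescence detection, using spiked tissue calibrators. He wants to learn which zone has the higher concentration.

**Why might the higher reading belong to the zone with less drug?**

The zones may lose different fractions on the slide or release different fractions during extraction. Freshly spiked standards experience neither problem.

**What else should he measure?**

He should assay conventional homogenates of cortex and medulla, cut cold from each rat's other kidney.

**How does he then compare the zones?**

For each zone, f is the geometric mean of the per-rat scraping-to-homogenate concentration ratios. He multiplies the raw cortex-to-medulla ratio by f(medulla) / f(cortex), including both factors' uncertainty.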